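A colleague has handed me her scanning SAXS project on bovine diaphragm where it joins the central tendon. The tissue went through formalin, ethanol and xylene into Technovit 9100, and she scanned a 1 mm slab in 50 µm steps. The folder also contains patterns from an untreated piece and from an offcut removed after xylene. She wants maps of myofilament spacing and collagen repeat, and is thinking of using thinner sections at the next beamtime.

I should look for the muscle peaks at about 1.4 times their native q, and promise no collagen map until I have seen collagen peaks. Technovit 9100 can remove those entirely while leaving a shrunken myofilament lattice. Native windows would then return fits to background. Tendon's strength offers no assurance, and ethanol alone is a misleading model, since it leaves some collagen orders and removes the muscle peaks.

First I will inspect the untreated piece, because even native muscle may show no lattice peaks. The xylene offcut will help locate any loss. If it has collagen orders and the slab does not, that points to embedding, although the mechanism is unknown.

Next I will divide the reference (1,0) and (1,1) positions by 0.7. Values around 0.17 and 0.30 nm⁻¹ put my starts at roughly 0.25 and 0.43 nm⁻¹. I will refine them on summed equatorial sectors, then fit each pixel with two Gaussians and a background. The position and width bounds must be loose, as I expect broadening. Spacings follow from d = 2π/q. To trust the assignment, I need a position ratio close to √3 and scattering at right angles to the fibres.

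Then I will sum meridional profiles over the tendon and inspect q = 2πn/D for D of 64–67 nm. If orders appear, I will fit the fifth and sixth, avoiding the third's possible overlap with muscle. An enhanced sixth relative to the fifth would suggest dehydration. If none appear, I will record the period as unmeasurable, without inferring missing or diseased collagen or drawing tissue boundaries from it.

My report will label the spacings as altered by processing. The 0.7 factor has little replication behind it, so her reference takes priority. For the collagen repeat I will recommend formalin alone, and thinner sections will need a pilot scan to check their signal.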